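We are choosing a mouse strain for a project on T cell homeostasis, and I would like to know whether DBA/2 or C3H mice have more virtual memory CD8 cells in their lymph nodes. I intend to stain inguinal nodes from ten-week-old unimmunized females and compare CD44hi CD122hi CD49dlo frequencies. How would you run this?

I would include an Ly49C/F/I/H antibody. In C57BL/6 spleen, your gate captures Ly49+ cells that respond to genotype differently from the rest, so a difference can be assigned to the wrong population. Experience varies among labs, and the effect is not established in your strains or tissue.

Try a few females of each strain first. Calculate the strain ratio from the full gate, then recalculate it after subtracting each mouse's Ly49+ cells. Similar ratios mean you can proceed as planned. Materially different ones mean you should report Ly49+, Ly49− and combined frequencies for both strains.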